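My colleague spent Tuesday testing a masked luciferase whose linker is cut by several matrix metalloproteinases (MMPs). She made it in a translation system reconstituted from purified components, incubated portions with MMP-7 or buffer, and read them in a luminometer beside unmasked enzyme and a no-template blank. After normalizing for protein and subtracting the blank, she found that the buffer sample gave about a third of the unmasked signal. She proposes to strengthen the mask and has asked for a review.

Her proposal is sound. Early cleavage would be a concern in HEK-293T, whose MMP-2, -11, -15, -16 and -17 can open such linkers, and where full masking can require deleting all five because marimastat leaves residual activity. Labs differ on that effect, so she should check with a 3C-linker control if she moves into cells. Her purified system contains no host MMPs, however, and her readout involves no cells. She should improve the mask and compare designs as usual, using (buffer − blank)/(unmasked − blank).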